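Can an experiment succeed and leave nothing to find? Stem cells given DNA by electrical pulses soon shed vesicles rich in the corresponding RNA. Loading then falls, possibly as the cells recover, so a late harvest suggests poor packaging.

Rat stem cells can build kidneys in kidney-deficient mouse embryos, but only in embryos rich in rat cells. Those die well before birth, probably from heart defects, so examining newborns misses every success. The mechanisms differ, but both kinds of evidence expire before collection.

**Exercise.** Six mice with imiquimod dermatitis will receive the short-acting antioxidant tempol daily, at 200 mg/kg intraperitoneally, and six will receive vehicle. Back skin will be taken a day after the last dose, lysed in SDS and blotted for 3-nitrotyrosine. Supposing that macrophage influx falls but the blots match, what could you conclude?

**Solution.** A whole day passes unobserved after a brief treatment, long enough for an effect to appear and vanish. Reduced nitration corresponds to the loaded vesicles or rescued kidneys, and is probably erased by protein turnover and continuing inflammation. Concluding that tempol helps without affecting nitration would be a mistake.

You could conclude only that no suppression is detectable at 24 hours. In this skin, tempol lowers 3-nitrotyrosine within 30 minutes, but the signal rebounds by the next day despite improved pathology. Add tempol and vehicle groups euthanized 30 minutes after injection, freeze their skin immediately, and compare treatments at each time.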